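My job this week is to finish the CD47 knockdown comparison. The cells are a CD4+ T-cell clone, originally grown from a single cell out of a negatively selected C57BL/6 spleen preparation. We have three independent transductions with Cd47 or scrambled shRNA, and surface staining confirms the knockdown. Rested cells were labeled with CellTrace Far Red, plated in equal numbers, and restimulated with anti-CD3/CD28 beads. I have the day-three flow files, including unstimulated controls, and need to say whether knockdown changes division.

Do equal cell counts mean equal T-cell counts here? They might not if I were comparing fresh pan-T preparations from CD47-deficient and normal spleens. Deficient animals carry extra immature NK cells, which slip past depletion through CD49b, CD11b and B220 and then multiply in the stimulated wells. That would call for NK1.1 staining alongside the T-cell markers.

These cultures, though, all descend from one T cell, and CD47 was lowered after cloning. There is no NK population for either arm to inherit, so the counts mean what they appear to mean and the existing files are sufficient.

I'll gate live singlets, set the undivided peak from each line's unstimulated control, and calculate the divided fraction the same way throughout. I'll also look at viability, as I would with any knockdown. After averaging technical wells, I'll compare knockdown with scrambled within each transduction, giving three paired comparisons. I can report the result as the response of this T-cell clone to the knockdown.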